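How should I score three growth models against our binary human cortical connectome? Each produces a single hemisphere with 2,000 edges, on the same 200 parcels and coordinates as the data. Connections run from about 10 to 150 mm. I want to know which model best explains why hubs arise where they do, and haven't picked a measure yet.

Atlas mismatch often spoils such comparisons, but your shared parcels rule it out. The difficulty is that you're asking where something occurs, and customary fit statistics ask how often. Any tally that drops the labels can reward the right ingredients in the wrong arrangement.

The customary choice here is max(KS), the largest gap between cumulative distributions of degree, clustering, betweenness and edge length. It could favour a model with realistic neighbourhoods and misplaced hubs.

That score suffers more when short edges are rewired at matched length, probably because they support many triangles, whereas hub locations suffer more when long edges are. Keep it as a mainly short-range measure, and assess distant wiring separately. Report the fraction of real edges recovered, and of generated edges that are false, in bands divided at 30 and 90 mm. Judge hub placement by degree rank correlation, with a distance-only model as your baseline and pairs of real individuals, at matching parcellation and density, as your target.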